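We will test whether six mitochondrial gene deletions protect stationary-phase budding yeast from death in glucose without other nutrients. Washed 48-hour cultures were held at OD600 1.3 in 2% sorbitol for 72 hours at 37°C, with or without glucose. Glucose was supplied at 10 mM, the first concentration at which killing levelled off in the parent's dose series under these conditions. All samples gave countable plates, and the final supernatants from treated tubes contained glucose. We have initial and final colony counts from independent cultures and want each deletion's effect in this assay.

The analysis will be an ordinary comparison of each mutant with its parent. Such comparisons can miss protection when glucose is far above the amount needed for full killing, as the customary 2% can be. Here, the dose already sits at the start of the parent's killing plateau. Countable plates show that this plateau is not a detection limit, and residual glucose excludes exhaustion. The existing counts can therefore be used as they stand.

For each culture, we will calculate survival, S, as final colony-forming units divided by initial colony-forming units. Protection will be log10(S_mutant / S_parent), estimated as the difference in mean log survival. Independent cultures will be the replicates, with duplicate plates averaged beforehand.

We will use Dunnett's procedure to compare the six mutants with their shared control and obtain simultaneous 95% confidence intervals. The glucose-free tubes will show whether any deletion impairs survival by itself.

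Each estimate will be reported as applying to 10 mM glucose. Where an interval includes zero, its upper bound will show how much protection remains plausible.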